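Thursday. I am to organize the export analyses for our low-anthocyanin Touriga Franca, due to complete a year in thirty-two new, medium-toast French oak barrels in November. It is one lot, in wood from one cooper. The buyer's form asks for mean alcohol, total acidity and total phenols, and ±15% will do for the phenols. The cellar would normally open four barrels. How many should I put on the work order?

How much barrels disagree depends on what is measured in them. In this very kind of wine, at this age and in this wood, the troublesome figure is total anthocyanins, the free grape pigments, as calculated from color readings by the Somers–Evans assay. Its standard deviation across barrels is 30–50% of its mean, around ten times the relative spread of total phenols. If I owed anyone that figure to ±15%, I could be facing dozens of barrels, and I would try out chromatography before committing to them.

So what does the form require? It lists alcohol, total acidity and total phenols. None is calculated from the anthocyanin result, and all three are steady enough in this wine for three or four barrels to serve. Whatever makes the pigment figure scatter, it does not enter any number I have to deliver.

The normal routine is therefore right. I will put four randomly chosen barrels on the work order, analyze each separately, and send the buyer the three means with their confidence intervals.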